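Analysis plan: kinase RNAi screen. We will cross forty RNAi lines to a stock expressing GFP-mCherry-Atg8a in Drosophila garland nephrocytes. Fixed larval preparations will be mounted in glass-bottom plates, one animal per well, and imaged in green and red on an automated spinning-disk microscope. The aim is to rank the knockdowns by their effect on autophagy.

The endpoint will be whole-cell GFP intensity, with the dimmest lines ranked as most autophagic. Spot detection could invert this ranking, because nephrocytes appear to digest the reporter too quickly to display large autophagosomes. Their irregular mCherry signal also rules out color ratios.

Driver, temperature and UAS transgene number will be identical throughout. Every plate will carry neutral, Tor and Atg5 RNAi controls, imaged at one exposure that avoids both saturation and loss of faint cells.

We will outline cells at their midplane, subtract background from mean GFP, and average the three brightest representative cells per larva. Each larva is one replicate, scored as its mean divided by the mean of that plate's neutral animals. Scores under one suggest increased autophagy.

Because laboratories have had mixed results with this readout, screening will begin only after we verify that Tor RNAi dims our cells and Atg5 RNAi brightens them. Hits will go to electron microscopy, since altered cell size or protein synthesis can also shift intensity.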